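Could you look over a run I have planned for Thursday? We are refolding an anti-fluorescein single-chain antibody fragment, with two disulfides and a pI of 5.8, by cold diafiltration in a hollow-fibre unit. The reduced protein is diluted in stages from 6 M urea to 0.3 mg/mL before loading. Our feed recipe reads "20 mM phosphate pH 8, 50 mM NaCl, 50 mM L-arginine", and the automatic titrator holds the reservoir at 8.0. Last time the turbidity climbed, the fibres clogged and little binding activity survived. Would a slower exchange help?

Before changing the flow, test whether the titrator is working against you. Arginine free base drives this buffer to roughly pH 10–10.5, which may itself help keep folding chains apart. Dosing acid would cancel that benefit at any exchange rate.

1. Adjust the phosphate and salt to 8.0, then dissolve 8.71 g/L arginine free base, not the hydrochloride. Log the chilled pH without correcting it.
2. Make comparison feeds by bringing portions to pH 9 and 8 with HCl.
3. Run a small, identical exchange with each feed, with acid dosing switched off.
4. Compare turbidity at 340 nm, protein remaining after centrifugation and oligomers on a non-reducing gel. Measure fluorescein binding at one shared pH, and let total binding activity decide Thursday's feed.
5. After folding, confirm that a sample tolerates the final formulation.

Support for the alkaline route is limited, and your fragment may prefer pH 8. Alkali also promotes deamidation, disulfide damage and carbamylation, so work cold and promptly with fresh urea, and abandon it if the fragment proves sensitive.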